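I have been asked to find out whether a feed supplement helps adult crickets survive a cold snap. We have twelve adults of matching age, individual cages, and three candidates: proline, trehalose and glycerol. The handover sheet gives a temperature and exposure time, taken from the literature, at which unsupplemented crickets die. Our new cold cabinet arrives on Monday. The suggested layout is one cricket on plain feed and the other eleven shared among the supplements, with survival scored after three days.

That layout only works if plain-fed crickets really cannot survive, so I need to know how many were tested. When all n die, the one-sided 95% upper limit on survival is 1 − 0.05^(1/n). For a single cricket, that is 95%. My sheet gives no count and our cabinet is untried, so the baseline is unverified. Going a degree colder would not verify it.

Suppose half survive regardless of diet. My lone control would die half the time, and a useless supplement given to four crickets would leave at least two alive 69% of the time. I could easily pick a false winner.

I will therefore test one supplement, randomize six crickets to it and six to plain feed, and chill them together. I will compare the counts with a one-sided Fisher's exact test and score righting time in both groups, since survivors may be injured.

Six each detects only a huge effect. Separating 90% from 50% would take about 26 each. That 50% is just a planning assumption until our own controls give me an estimate.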